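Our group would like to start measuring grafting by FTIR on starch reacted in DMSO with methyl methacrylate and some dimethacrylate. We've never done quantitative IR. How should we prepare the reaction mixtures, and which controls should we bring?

FTIR will measure PMMA content, but not grafting here, because dimethacrylate can make unattached PMMA unextractable. The simplest way to estimate grafting is a batch without it, although that changes the reaction.

Precipitate each mixture in methanol, wash out the DMSO, which overlaps starch bands, extract with acetone to constant weight and vacuum dry. Press triplicate pellets with 1 to 2 mg in 200 mg of dry KBr. Calibrate the ratio of absorbance areas at 1730 and about 1020 cm⁻¹ against weighed starch/PMMA blends spanning your range, keeping absorbance below 1.

Bring starch processed without monomer, polymer made without starch, and separately polymerized, quenched mixtures added to starch solution and worked up identically, both with and without crosslinker. Carbonyl surviving in those mixtures reveals unattached polymer, although a clean result cannot exclude trapping during the real reaction.

If a crosslinked mixture is cloudy but pourable, diluting with DMSO and centrifuging before precipitation may remove coarse PMMA gel. Check by IR that the sediment is starch-free.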